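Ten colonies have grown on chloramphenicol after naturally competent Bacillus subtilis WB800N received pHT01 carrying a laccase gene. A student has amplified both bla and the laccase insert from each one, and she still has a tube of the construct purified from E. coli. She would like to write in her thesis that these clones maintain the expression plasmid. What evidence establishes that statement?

The test follows from asking which cells could produce each observation.

1. WB800N inherited an integrated pBR322 derivative containing bla, the ColE1 origin, much of tetA and cat interrupted by neo. Every cell should therefore yield a bla band.
2. Competent cells take up linear single strands, and rebuilding a circle usually requires a rare multimer. Shared sequence opens a second route to resistance, which is recombination into the chromosome.
3. A resistant colony may thus contain free plasmid, an integrated cassette or just the marker. Their proportions are not established.
4. Insert PCR eliminates only the last possibility. Separating the first two requires examining the plasmid as a physical molecule.

She should therefore treat candidates and untransformed host with 1 mg/mL lysozyme for 30 minutes at 37 °C, miniprep them, and run uncut and digested DNA beside her purified construct. The statement holds for clones with free plasmid and all expected fragments, provided the host shows neither. An additional integrated copy remains possible. Using KO7, which lacks the remnant, would remove the first premise and the resulting ambiguity.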